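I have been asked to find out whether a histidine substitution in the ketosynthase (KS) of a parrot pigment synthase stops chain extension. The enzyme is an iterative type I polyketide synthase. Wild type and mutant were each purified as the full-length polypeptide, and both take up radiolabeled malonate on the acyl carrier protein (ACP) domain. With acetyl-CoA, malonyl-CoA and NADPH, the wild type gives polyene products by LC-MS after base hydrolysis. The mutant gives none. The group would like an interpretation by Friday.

Loading without product makes me think about the carrier for a moment. When an ACP has been cut out and supplied as a separate protein, it can accept malonate yet fail with a perfectly active KS. That is when I would put free-standing *E. coli* holo-ACP into the first assay.

These proteins are full length, though. Each ACP remains on its natural tether, and the wild type makes product in exactly that arrangement. Nothing has been excised, so a bacterial carrier has no problem to solve here. The ordinary comparison of mutant with wild type is the right one, and I will finish it as follows.

1. I will confirm that the mutant plasmid contains only the intended change and check both preparations on a gel for purity.
2. I will compare their size-exclusion profiles and melting curves, since a substitution can remove activity by disturbing folding or dimerization.
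3. I will repeat the reactions with independent preparations at equal enzyme concentrations, using one substrate mixture and the conditions that already work for wild type. A no-enzyme tube and a cerulenin-treated wild-type tube will define the background.
4. I will hydrolyze, acidify and extract all samples together with an internal standard, keeping them out of bright light to protect the polyenes.
5. I will search the LC-MS data for shorter products as well as the usual ones, because an enzyme that stops early can still condense.
6. I will dilute the wild-type extract until its peaks disappear, so that I can state how much residual product I could have missed.

If the mutant is properly assembled and still yields nothing, I will report that the substitution lowers chain extension below our detection limit. That is the straightforward reading of these data, and I see no reason to withhold it.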